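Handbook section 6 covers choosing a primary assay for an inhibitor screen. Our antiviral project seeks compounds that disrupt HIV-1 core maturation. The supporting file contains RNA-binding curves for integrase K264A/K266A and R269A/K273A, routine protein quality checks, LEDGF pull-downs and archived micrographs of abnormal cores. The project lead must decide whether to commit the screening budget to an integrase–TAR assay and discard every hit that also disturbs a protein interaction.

1. Test the mutants against INI1/SMARCB1 before committing. This host protein uses the same C-terminal residues as RNA, which folding, catalysis and LEDGF checks cannot reveal.

2. Run parallel Alpha assays of the GST-tagged domain with biotinylated TAR and His-SUMO-INI1(183–304). Stay below saturation and near 100 mM NaCl, because high salt preferentially weakens RNA binding.

3. Calculate (mutant − background)/(wild type − background) to put both partners on one scale. Use W235F as the control that retains both and W235E as the one that loses both.

4. Check reciprocal competition and full-length pull-downs, because isolated-domain binding alone can mislead.

5. Accept a mutant as validating the RNA target only if its INI1 binding remains near wild type, within replicate variation. Expect these two to lose both interactions similarly, which implicates only the shared surface.

6. In that case, screen against the surface and profile hits with both partners. Keep compounds that block both, because the partner driving maturation is unknown and the proposed filter could discard useful inhibitors.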